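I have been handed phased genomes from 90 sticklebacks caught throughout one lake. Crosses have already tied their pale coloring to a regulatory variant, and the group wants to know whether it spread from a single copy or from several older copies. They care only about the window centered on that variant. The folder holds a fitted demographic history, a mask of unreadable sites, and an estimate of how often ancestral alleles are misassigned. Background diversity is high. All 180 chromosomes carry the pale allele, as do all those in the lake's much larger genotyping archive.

Data like these arise when a favored allele drags neighboring variants upward with it. A single starting copy leaves one haplotype and a deep trough in diversity, which is a hard sweep. Several starting copies can leave several haplotypes and a shallower trough, which is a soft sweep. Recombination restores variety on either side.

Would ordinary training on completed sweeps mislead me? It can when the allele is still segregating. The center then holds one common haplotype among diverse others, much like the flank of a finished sweep, and tends to be called linked. That would require extra classes for partial sweeps and their flanks. Evidence on this is mixed, so for such a locus I would check by passing simulated partial sweeps through the model.

But every chromosome here carries the pale allele. Its rise is over, and I am classifying no other window. The usual five classes fit, so this is my plan.

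1. I will simulate about 2,000 regions each for hard, soft, hard-linked, soft-linked, and neutral under the lake's history, running sweeps to fixation.
2. I will use 11 subwindows, with selection in the middle one or, for linked classes, in a random flanking one.
3. I will impose the real mask and ancestral misassignment rate.
4. I will compute diversity, frequency-spectrum, linkage, and haplotype statistics, normalize each across subwindows, and put related ones in adjacent rows.
5. I will train a convolutional network and build a confusion matrix from held-out simulations, keeping all five classes separate.
6. I will process the real region identically and classify it.

The hard-versus-soft errors in that matrix matter most, because they tell the group how far to trust the answer. I will report them beside the call.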